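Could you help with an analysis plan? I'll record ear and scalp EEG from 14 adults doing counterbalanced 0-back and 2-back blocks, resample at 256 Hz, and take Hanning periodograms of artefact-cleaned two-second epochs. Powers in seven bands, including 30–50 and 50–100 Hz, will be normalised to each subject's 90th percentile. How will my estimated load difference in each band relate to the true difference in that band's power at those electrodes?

I'm picturing a participant going through the session. During 0-back she waits for a target and perhaps relaxes. When 2-back begins, she takes a few letters to fill her memory, then updates it continuously until the break. Most two-second epochs therefore catch her in the intended state, and counterbalancing spreads her growing fatigue across both loads.

As she concentrates, she may tighten her jaw or brow, adding muscle activity above roughly 20 Hz, especially near the ears. That could account for much of a difference at 30–100 Hz. But I'm being asked about power at those electrodes, and muscle voltage is part of that power. It would undermine a claim about cortical gamma without making this measurement wrong, although cleaning means the estimate describes the retained signal.

Next I wonder whether processing distorts her signal. Sampling at 256 Hz puts the Nyquist limit at 128 Hz, so ordinary anti-aliased resampling preserves the top band. Two-second epochs give 0.5 Hz bins, and the Hanning window smears power over roughly 1 Hz. That is small against most bands and identical at both loads.

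Finally, could normalisation erase her effect? It could if I calculated a separate percentile for each condition. One percentile per subject, however, divides both conditions by the same positive number, preserving the sign of her difference and the ratio between loads. A strong responder raises her own denominator somewhat, which changes her weight in the group average but cannot reverse her effect.

I therefore expect your estimates to track the true power differences at those electrodes in all seven bands, including the two highest, apart from sampling noise and the intended rescaling. Each subject's estimate is approximately her true difference divided by her 90th percentile, pooled across conditions, so report the group result in those relative units.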